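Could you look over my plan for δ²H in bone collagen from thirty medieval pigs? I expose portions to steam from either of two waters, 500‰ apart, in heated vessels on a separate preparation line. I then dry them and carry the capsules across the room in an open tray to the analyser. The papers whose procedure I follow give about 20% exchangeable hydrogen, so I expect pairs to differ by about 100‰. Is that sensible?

Yes, that is a reasonable planning figure. The published 17–25% misleads when it is carried over to online equilibration at 60°C for two hours, in an evacuated autosampler that feeds the analyser directly. There, about 6% is a better expectation, possibly because the collagen cannot pick up room moisture. Your capsules are steamed on a separate line and travel through air. That is an offline procedure, so the offline literature is the right comparison.

Go ahead, expecting separations of roughly 85–125‰. Keep drying and transfer times consistent, and treat your keratin standards exactly like the samples.

For each pig, calculate f = (δheavy aliquot − δlight aliquot) / (500α), stating the fractionation factor α that you use between exchangeable hydrogen and water. Then calculate δexchangeable = α(δwater + 1000) − 1000, and report (δtotal − f × δexchangeable) / (1 − f).

Laboratories get mixed results and have no agreed fraction for collagen, so confirm the separation on your first few pairs. A value near 20% would be unremarkable.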